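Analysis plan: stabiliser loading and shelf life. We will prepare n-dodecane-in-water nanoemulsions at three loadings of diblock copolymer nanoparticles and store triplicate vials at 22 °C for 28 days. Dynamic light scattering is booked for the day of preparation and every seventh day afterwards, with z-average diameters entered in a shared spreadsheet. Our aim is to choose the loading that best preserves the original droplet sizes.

A quick ranking by z-average drift could favour an emulsion that has coarsened, because this average can remain level while the distribution widens or becomes bimodal. We will therefore separate droplets by size, using analytical centrifugation, at every time point. Our primary outcome will be the change in the standard deviation of the volume-weighted distribution. We will also overlay the cumulative curves and report mean diameter, any coarse tail or second population, and light scattering polydispersity. A loading will count as better only when its advantage exceeds the scatter between vials.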